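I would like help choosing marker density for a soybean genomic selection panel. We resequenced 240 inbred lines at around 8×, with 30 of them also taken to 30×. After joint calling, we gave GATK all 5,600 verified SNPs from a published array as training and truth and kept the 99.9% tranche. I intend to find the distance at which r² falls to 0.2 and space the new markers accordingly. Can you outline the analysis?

All 5,600 published markers became truth sites without a check of how they behave in your reads. Any that map badly or show strand bias have trained the model, and the 99.9% setting forces it to keep nearly all of them, along with similar-looking artifacts. False SNPs correlate weakly with their neighbors, so linkage disequilibrium would seem to decay too quickly and you could pay for unnecessary markers.

1. Retrieve the array sites from the raw calls. Exclude those with QD < 2, FS > 60, MQ < 40 or SOR > 3, after inspecting the distributions.
2. Repeat recalibration on the raw callset, using only the retained markers for training and truth, with prior 13 and 99.9% sensitivity.
3. Build a benchmark from your deep lines, requiring hard-filter passes, complete genotypes, minor allele count ≥ 2 and heterozygosity ≤ 20%.
4. Compare decay in those lines for the old, new and simply hard-filtered sets, omitting SNPs common to all three. Closeness to the benchmark is useful, though indirect, evidence.
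5. Estimate your r² distance from the complete best-supported set, then choose the spacing.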